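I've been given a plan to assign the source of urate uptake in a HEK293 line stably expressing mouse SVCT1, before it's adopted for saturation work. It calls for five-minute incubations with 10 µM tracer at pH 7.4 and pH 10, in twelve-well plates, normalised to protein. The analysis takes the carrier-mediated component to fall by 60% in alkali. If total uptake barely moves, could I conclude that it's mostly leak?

This uses a change of conditions as though it were a validated inhibitor. Its potency comes only from reasoning about what ought to happen to the substrate and protein. Whenever such a treatment fails to inhibit, real activity gets booked as background.

Here the supposed inhibitor is pH 10, presumably credited with converting half the urate to dianion and stressing the transporter. I would underestimate SVCT1's share, and might throw away a good line.

So I couldn't call it leak. SVCT1 itself takes up urate at much the same rate at both pH values over five minutes. That rests on limited data and has no known cause, but it makes a flat result just what a working line should give.

I'll define background with mock cells at each pH instead, matching sodium and using 20 mM CAPS at pH 10. I'll also check cell integrity and linearity with time. If net clearance is substantial and similar in both buffers, I'll keep the line and run its saturation curve at pH 10, where I can dissolve 1.5 mM urate.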